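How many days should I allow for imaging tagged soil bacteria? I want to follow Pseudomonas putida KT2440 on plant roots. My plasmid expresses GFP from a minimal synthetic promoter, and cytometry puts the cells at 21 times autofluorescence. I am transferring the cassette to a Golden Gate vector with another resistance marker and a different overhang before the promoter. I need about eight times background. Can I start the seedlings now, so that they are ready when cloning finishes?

Measure the new strain before committing your seedlings. The overhang leaves four different bases beside the promoter, within reach of RNA polymerase. In E. coli, that alone can change expression more than tenfold. The size of the effect and the remedy below are unvalidated here for P. putida, so compare both plasmids in your own host.

For planning, use 1 + (B - 1)/f, where B is current brightness over autofluorescence and f is the fold drop. Allowing tenfold gives 1 + 20/10 = 3, well below your requirement.

Keep the old junction if possible. If you cannot, and the new strain proves too dim, avoid relying on a spacer designed to be inert, as these behave unpredictably. Put 36 random bases between overhang and promoter in your worst-performing construct. Screen about two 96-well plates of P. putida clones by cytometry for the original geometric mean, then retest and sequence the matches. Confirm that brightness survives another junction change, and check the final strain on your microscope before scheduling the experiment.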